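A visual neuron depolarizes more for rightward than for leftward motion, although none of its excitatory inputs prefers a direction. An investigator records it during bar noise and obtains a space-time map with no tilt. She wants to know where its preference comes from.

Summing overlapping inputs hides their individual receptive field shapes.

**Does her map rule out differences among inputs?**

No. Tilt reports kinetic gradients. With identical kinetics, differing sizes, orientations or surrounds can yield almost equal selectivity, at least in models.

**What should her main experiment be?**

She should image individual inputs during bar noise at several orientations, then regress width, long axis, surround and timing on left-to-right position.

**How can she test the explanation?**

She should confirm that the summed input fits predict new motion responses, then equalize each property and measure the selectivity lost.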